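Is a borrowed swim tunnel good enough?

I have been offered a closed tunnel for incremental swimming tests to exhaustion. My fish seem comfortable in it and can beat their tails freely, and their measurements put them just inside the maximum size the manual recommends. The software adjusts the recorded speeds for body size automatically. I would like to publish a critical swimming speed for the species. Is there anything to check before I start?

Check the fraction of the tunnel your biggest fish blocks by dividing π × body depth × body width / 4 by the section's area. The usual allowance is 10%, but close to that, speeds may come out over a fifth too low despite free tail movement. A standard software correction leaves most of that error.

For a species value, find a section about fifty times the fish's cross-section, or failing that, more than twenty times. The smaller option is only a precaution based on sparse evidence, so check it against the larger with size-matched fish.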